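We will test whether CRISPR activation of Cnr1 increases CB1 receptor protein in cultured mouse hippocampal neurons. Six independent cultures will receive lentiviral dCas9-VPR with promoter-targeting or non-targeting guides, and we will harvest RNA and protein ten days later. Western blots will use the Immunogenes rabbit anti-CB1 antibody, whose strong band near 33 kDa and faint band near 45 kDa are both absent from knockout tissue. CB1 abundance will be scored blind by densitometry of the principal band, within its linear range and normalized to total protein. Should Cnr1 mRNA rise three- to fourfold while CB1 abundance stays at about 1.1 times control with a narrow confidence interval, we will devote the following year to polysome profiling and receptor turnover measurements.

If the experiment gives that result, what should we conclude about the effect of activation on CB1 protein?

The band chosen for scoring is much smaller than the receptor. Mouse CB1 has a predicted mass of about 53 kDa, and glycosylation adds to that. Membrane proteins often migrate somewhat fast, so the faint 45 kDa band could plausibly be intact receptor, but 33 kDa raises a real possibility of a fragment or shortened form. Loss of both bands in knockout tissue argues strongly against unrelated cross-reactivity. It does not establish that the stronger one tracks the total amount of CB1.

Several other explanations for a flat result are adequately addressed. A three- to fourfold rise in mRNA would show that activation worked, and ten days should allow protein to accumulate. Linear densitometry excludes saturation, while blinding, total protein normalization and six independent cultures make a narrow interval credible. That precision, however, applies only to the species measured.

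Newly made receptor could escape this measurement at several points. It may mature into glycosylated forms that run as a diffuse, higher smear. It may remain in the discarded pellet if the detergent extracts axonal membranes poorly. Once extracted, a protein with seven transmembrane helices can aggregate on heating and stay in the well or transfer badly. A smaller fragment could survive these steps more readily and become the principal band while representing a minority of the receptor. If its production depends on a limited processing step, it could also stay constant as intact CB1 rises. The proposal gives no extraction or heating conditions that would exclude these risks.

I would conclude only that the 33 kDa species changes little, and that the effect on total or intact CB1 remains unresolved. I am confident of that limit, although translational restraint or faster turnover could still prove real. The year of polysome and turnover work should wait for one direct measurement of the receptor in activated and control cultures. I recommend saturation radioligand binding on total membranes, with knockout material defining the background, because it avoids both detergent extraction and band assignment. Increased binding capacity would show that the blot missed a rise in receptor, whereas unchanged capacity would give the proposed follow-up a sound basis.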